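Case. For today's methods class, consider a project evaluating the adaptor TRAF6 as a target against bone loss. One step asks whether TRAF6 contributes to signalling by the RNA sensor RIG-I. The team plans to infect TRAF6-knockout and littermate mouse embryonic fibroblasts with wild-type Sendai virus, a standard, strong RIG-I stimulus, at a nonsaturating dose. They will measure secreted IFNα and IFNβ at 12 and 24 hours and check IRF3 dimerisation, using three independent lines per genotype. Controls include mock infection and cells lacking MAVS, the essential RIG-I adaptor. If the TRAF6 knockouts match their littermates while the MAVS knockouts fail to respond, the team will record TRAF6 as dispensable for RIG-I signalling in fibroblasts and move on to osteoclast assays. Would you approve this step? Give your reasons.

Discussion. Let's suppose TRAF6 does contribute to RIG-I signalling and see whether the knockouts could still match their littermates. An overwhelming stimulus might hide a partial defect, but the dose is nonsaturating. One peculiar line might compensate, but there are three per genotype. Interferon might come through a Toll-like receptor, but then the MAVS knockouts should respond. Other TRAFs might substitute, though that would still be compatible with the word dispensable.

What about the stimulus itself? Wild-type Sendai activates RIG-I, but it also makes C and V proteins that antagonise interferon induction and responses. That comes from knowledge of the virus, and nothing in this design measures it. If those proteins suppress the part of the response that TRAF6 supports, the infected littermate cells already lack that contribution, and deleting the gene changes nothing. The remaining route would still dimerise IRF3, make interferon and require MAVS. Every control would behave perfectly, and more lines or time points would repeat the same masking. I can't say that this happens here, but it is a credible risk, and the experiment can't distinguish it from true dispensability.

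Would the readouts catch whatever contribution remained? Signalling branches below MAVS, and TRAF6 is best known for activating NF-κB. IRF3 dimerisation doesn't report that branch. IFNβ does draw on NF-κB, which is some reassurance, but strong IRF activation can sustain it when NF-κB is weakened. So normal interferon could also coexist with a real signalling defect, which matters if the team takes this as evidence that a bone drug would spare antiviral sensing.

I wouldn't approve the step as written, and I'm confident of that even though the knockouts might yet prove normal. I'd have them transfect the same lines, including the MAVS knockouts, with a nonsaturating dose of short 5′-triphosphate double-stranded RNA, which triggers RIG-I without viral antagonists, and measure NF-κB activation alongside their existing readouts. If the genotypes still match, they can record TRAF6 as dispensable in these fibroblasts and move on to the osteoclasts.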